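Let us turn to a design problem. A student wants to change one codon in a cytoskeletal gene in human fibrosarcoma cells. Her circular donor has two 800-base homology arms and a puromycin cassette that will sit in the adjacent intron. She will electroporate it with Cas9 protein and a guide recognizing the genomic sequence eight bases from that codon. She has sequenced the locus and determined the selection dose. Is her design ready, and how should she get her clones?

Begin by asking which molecule gets broken. When the chromosome stays intact and the donor is opened within its homology, recombination depends on the donor's ends. In that arrangement, cutting before electroporation can reduce the yield, and edits near the break are often lost. You would then consider cleaving the donor inside the cell, about 1 kb from the edit.

Her guide, though, directs Cas9 to the chromosome. The broken chromosome copies information from the donor, and the chance of copying an edit falls with distance from the break. Eight bases is a good spacing, and moving the cut a kilobase away would hurt her. She should proceed in the ordinary way.

First, she makes sure that the donor carries a silent change disrupting the guide's target or its PAM, so that Cas9 cannot recut the edited allele.

Second, she tests the guide by delivering it with Cas9, amplifying the locus two or three days later and sequencing for insertions and deletions.

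Third, she electroporates the Cas9 complex with her circular donor. She includes donor alone to gauge background integration, and mock-treated cells to confirm that the drug kills.

Fourth, after two or three days of recovery, she seeds several densities in puromycin, along with a few hundred cells without drug to measure plating efficiency. Resistant colonies divided by viable cells seeded gives her the frequency she needs for scaling up.

Fifth, she picks isolated colonies and amplifies across both junctions, with each genomic primer outside its homology arm. Remember that resistance alone can come from random insertion.

Finally, she sequences the codon and the other alleles, which may carry small deletions, and checks that the plasmid backbone is absent. She confirms that the cassette has not disturbed expression, and freezes several independent clones.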